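A molecular modeller would naturally assume that a good receptor model must hold its ligand just as the crystal does, and would delete the rest. But a deleted model can be the best at recognising other drugs, possibly because the strange pose left a pocket that suits them. You find out only by testing the rejects. Notice what is general here: we make a common feature of good cases compulsory, and never see the good cases that lack it.

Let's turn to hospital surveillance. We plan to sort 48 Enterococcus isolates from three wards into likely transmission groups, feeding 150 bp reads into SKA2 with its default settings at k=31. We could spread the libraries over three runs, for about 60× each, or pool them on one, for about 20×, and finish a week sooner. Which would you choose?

Ask what this pipeline makes compulsory, because that is where real cases will leak away. True k-mers are usually abundant, so it insists on five copies. A real variant covered by just four clean k-mers is our strange pose. The modeller's reject is unusual in shape, while ours is merely unlucky in sampling, so more reads can rescue it. On the single run, such bad luck becomes common, distances shrink, and we go looking for transmission that never occurred.

With those settings, then, choose 60×, where they work well. At 20×, and this is a fact about the program that no analogy would give you, the default count can lose well over half of your SNPs. If one run is all you can afford, change the analysis. Run `ska cov`, including the shallowest isolates, look at the fit and the trough, and build with that `--min-count`. You'll probably land on 3, and recover around 90%.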